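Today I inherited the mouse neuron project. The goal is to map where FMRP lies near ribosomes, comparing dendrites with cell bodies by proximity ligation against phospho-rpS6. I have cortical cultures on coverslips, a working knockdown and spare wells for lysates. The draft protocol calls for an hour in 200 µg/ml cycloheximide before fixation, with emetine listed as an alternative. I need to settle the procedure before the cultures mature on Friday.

First I will replace that hour with 15 minutes of cycloheximide at 100 µg/ml and 37 °C, followed by prompt fixation. Keeping ribosomes on mRNA does not mean I keep FMRP beside them. Either treatment in the draft could thin out the dots, and I might then call dendrites poor in complexes that I had dispersed myself. Emetine's irreversibility gives me no assurance.

The gentler recipe rests on one protein in HeLa cells, so I need to verify it in neurons. I will include vehicle coverslips and calculate (drug − knockdown)/(vehicle − knockdown) from dots per cell, separately for each compartment.

My spare wells will go to blots of phosphorylated and total eIF2α. A rise would warn me of initiation arrest, though it would not prove why dots disappeared. I will also measure FMRP and phosphorylated and total rpS6, since their abundance influences counts.

I will proceed if both ratios sit near one and eIF2α phosphorylation is unchanged. Otherwise I will shorten the pulse or fix untreated neurons. If material allows, gradients can confirm that FMRP accompanies polysomes after the short pulse and shifts after puromycin.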